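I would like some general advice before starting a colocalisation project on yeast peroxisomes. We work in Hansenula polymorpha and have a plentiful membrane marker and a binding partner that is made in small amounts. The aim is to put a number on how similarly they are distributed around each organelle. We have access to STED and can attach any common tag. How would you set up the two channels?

Choose the tag and mode for each protein separately. A tag that performs well on the marker need not do so on its partner: in your yeast, HaloTag yields clear STED rings for Pex3 but a faint scatter for scarce Atg30. That scatter shows approximate location. Correlation is more demanding, and independent noise biases it towards zero.

Start with HaloTag, silicon rhodamine and STED for the marker, while simultaneously collecting the partner as a GFP fusion in confocal mode. Use the marker ring to fit a circle, and measure both signals around it, doubling the sampling width for GFP. After moving-average smoothing, report Pearson's r and partner intensity per organelle. The price is an answer at confocal resolution.

This is workable for Atg30, though its extension to other scarce partners is not established. Before relying on STED for yours, photograph the same fixed cells twice at the lowest relevant expression and see whether each profile repeats. Dual STED is reasonable if both proteins label densely. With a faint, sparse partner, begin with confocal GFP.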